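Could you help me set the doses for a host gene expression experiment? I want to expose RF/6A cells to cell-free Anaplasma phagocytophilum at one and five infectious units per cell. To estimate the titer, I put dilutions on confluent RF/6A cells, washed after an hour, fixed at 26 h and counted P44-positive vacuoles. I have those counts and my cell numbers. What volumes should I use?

Repeat the titration before calculating volumes. Vacuoles start releasing bacteria at about 18 h, so by 26 h many originals have emptied and secondary ones have appeared. Your titer could be roughly fourfold low, making your doses too high, but that figure is no correction factor.

Titrate fresh inoculum, add chloramphenicol to 105 µM at 16 h, and leave it on until fixation at 24–26 h. Release needs bacterial protein synthesis, so each vacuole now remains as one infectious unit. Treat only the titration plate. Volume then equals cell number × desired dose ÷ titer.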